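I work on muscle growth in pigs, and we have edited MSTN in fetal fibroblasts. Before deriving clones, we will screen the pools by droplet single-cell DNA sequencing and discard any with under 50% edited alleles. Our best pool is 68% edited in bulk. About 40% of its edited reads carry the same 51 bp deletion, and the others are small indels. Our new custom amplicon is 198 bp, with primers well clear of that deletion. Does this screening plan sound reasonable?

That threshold could make you discard your best pool. The 51 bp deletion leaves a 147 bp product, and droplet assays can miss many deletions over about 40 bp when the product falls below roughly 170 bp. Having room for both primers does not guarantee a call.

Until the amplicon is validated, expect to see only the small indels. Multiply bulk editing by one minus the long-deletion share: 0.68 × 0.60 gives about 41%. This assumes that missed alleles are read as wild type, and it says nothing against the pool's true editing.

Before rejecting anything, split one flask between bulk and single-cell sequencing, and compare allele rates and deletion sizes. If only the 51 bp peak shrinks, suspect the assay, and look for its junction in raw reads and in shallow or uncalled cells. In that case, rank pools by bulk editing and confirm zygosity in the clones. You could also try a longer amplicon with reads spanning the cut. This bias is only sparsely documented, so drop the adjustment if your comparison recovers the deletion.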